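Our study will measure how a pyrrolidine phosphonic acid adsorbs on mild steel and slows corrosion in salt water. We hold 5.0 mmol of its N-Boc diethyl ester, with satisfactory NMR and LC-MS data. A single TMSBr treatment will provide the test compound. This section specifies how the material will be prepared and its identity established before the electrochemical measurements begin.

Preparation must prevent N-ethylation, because simple desalting is unlikely to remove the resulting impurity. Ethyl bromide from ester cleavage can attack the freed amine at room temperature, and leaving out base does not reliably stop it.

The reaction will accordingly contain 3-mercaptopropyl silica and triethylamine, at four equivalents each of thiol and base. Transfer from piperidines is unproven, so we will start with 0.25 mmol, requiring 1.0 g of dry silica at 1.0 mmol/g. Eight equivalents of TMSBr will be introduced slowly at 0 °C into the dry acetonitrile slurry under nitrogen. The mixture will then stir at room temperature until LC-MS confirms loss of Boc and both esters.

Workup will comprise filtration, evaporation, an hour in aqueous methanol, recovery of retained product from the silica with that solvent, and ion exchange.

Any component 28 mass units above target will be assigned in the desalted sample as N-ethyl (methylene near 3.2 ppm) or monoester (near 3.9 ppm). Persistent alkylation will require more thiol and a shorter reaction before scale-up.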